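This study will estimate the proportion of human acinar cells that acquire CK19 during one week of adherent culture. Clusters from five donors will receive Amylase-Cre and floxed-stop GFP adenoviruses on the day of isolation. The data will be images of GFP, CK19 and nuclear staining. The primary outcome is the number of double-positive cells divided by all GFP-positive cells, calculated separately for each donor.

Conventional transduction at 37°C would shrink this denominator, because amylase promoter activity collapses during vector delivery. We will instead expose clusters overnight at 4°C, which maintains acinar identity while transduction proceeds, using each virus at a multiplicity of 100 without serum. Washing and rewarming to 37°C will permit Cre expression and define day zero. Labelling will be scored on day five as GFP-positive cells per nucleus, with a planning value just under 30%. Because that value is provisional, each donor will also supply a control transduced overnight at 37°C.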